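A millilitre of chloroform and methanol, used to wash cat faeces before DNA extraction, can make parasites easier to detect. Without the wash, inhibitors pass through the extraction kit and delay PCR, so infected animals can be reported as clear.

Blood plasma likewise contains small solutes, possibly salts, that reduce its digestion by a protease. The effect persists in dilute runs, but dialysis relieves it. Both samples carry their own brake on the reaction, and both benefit from treatment beforehand.

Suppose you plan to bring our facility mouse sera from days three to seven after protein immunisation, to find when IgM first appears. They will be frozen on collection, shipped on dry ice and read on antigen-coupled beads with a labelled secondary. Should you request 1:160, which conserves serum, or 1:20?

Either choice puts an untreated biological fluid into the reaction. Your brake is complement, which probably keeps the secondary from bound antibody. At 1:20 it can lower signals two- to tenfold, while at 1:160 scarce IgM may still be undetectable. Both could give a falsely late onset.

We recommend 1:20, after 30 minutes at 56°C. Heat does the work of the wash or dialysis here, although it inactivates the interferent without removing it. Avoid longer or repeated heating, which may damage IgM. Because other laboratories have had mixed results, first send a few paired heated and unheated aliquots to confirm better separation from negatives. Then include about 25 identically heated negative sera, since an unheated cutoff can produce false positives.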